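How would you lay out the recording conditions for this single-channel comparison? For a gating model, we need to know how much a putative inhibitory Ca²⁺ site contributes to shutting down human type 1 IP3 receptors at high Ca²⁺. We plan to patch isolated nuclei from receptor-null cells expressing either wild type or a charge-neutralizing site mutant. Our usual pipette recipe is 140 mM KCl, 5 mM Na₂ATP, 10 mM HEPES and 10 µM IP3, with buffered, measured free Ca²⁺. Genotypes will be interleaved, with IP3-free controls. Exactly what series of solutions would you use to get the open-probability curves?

The curves need to reach well into the inhibitory limb, so I start with what sets its position. Saturating IP3 pushes type 1 inhibition toward higher Ca²⁺, but a wide range handles that, and 10 µM protects you against modest differences in IP3 affinity. Potassium carries the current and HEPES holds the pH, and neither worries me. The null background removes mixing with native subunits.

The 5 mM ATP is harder to pass over. It binds Ca²⁺, although your measured free concentrations account for that. It is also an allosteric activator, and without magnesium much of it is free, far above the free ATP in cytosol. With both ATP and IP3 driving opening so strongly, a modest inhibitory contribution could be hidden until other Ca²⁺ sites shut the channel anyway. Wild type and mutant might then overlap, and your model would assign no role to a site that matters under weaker drive. I cannot be sure this site behaves that way, but the risk is plausible enough that one ATP concentration would leave a negative result ambiguous.

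I would therefore record both genotypes in two matched series, one with 5 mM ATP and one with 0.1 mM. Keep 140 mM KCl, 10 mM HEPES and 10 µM IP3 throughout, at pH 7.3 with sodium matched. In each series, use free Ca²⁺ of 0.03, 0.1, 0.3, 1, 3, 10, 30, 100 and 300 µM, plus 1 mM if inhibition is incomplete. Buffer with BAPTA below 1 µM, dibromo-BAPTA or HEDTA through 10 µM, and NTA above that, titrating each solution separately after adding ATP. Put your IP3-free controls at the activating optimum.

Fit peak open probability and half-inhibitory Ca²⁺ separately for all four curves, and estimate the site's contribution from the genotype difference at each ATP level.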